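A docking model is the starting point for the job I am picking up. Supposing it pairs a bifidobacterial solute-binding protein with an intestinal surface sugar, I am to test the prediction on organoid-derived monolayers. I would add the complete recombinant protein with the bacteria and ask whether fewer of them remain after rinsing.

I could get more bacteria instead. A Lactobacillus plantarum oligopeptide-binding protein tethers bacteria to carcinoma cells, multiplying adhesion roughly ten to thirty times at 10 µg/ml.

I will therefore check binding to each partner and compare adhesion with albumin. If both bind and adhesion climbs, tethering is a better guess than clumping, though I will look for clumps. I would then test a fragment that binds only the monolayer beside the complete protein, expecting partial inhibition at best. The complete protein stays my competitor only if it neither binds bacteria nor increases attachment.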